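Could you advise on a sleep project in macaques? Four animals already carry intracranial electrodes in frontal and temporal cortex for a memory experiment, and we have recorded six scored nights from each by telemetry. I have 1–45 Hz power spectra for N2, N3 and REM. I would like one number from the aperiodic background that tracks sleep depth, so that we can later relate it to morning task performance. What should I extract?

Most people would first fit a log-log line and read its slope as the exponent. That may separate stages, but intracranial spectra usually bend, and a lower bend steepens the line even when the falloff beyond it is unchanged.

Plan around knee frequency instead. In human intracranial recordings, it drops markedly in N3, while the knee-model exponent is almost equal across N2, N3 and REM. That exponent follows neither the broadband ranking, with N3 steepest, nor the 30–45 Hz ranking, often led by REM. This rests on limited evidence from epilepsy patients, so verify it in each macaque.

1. Plot every stage on log-log axes and look for a bend.
2. Fit log10 P = b − log10(k + f^χ) with peaks, then refit with k = 0.
3. Prefer the lower BIC = N·ln(MSE) + p·ln(N), where N counts frequency bins and p counts all parameters, including three per peak. R² misleads because spurious peaks can absorb curvature.
4. Where the bend is supported, extract k^(1/χ) as your depth marker, flagging values outside 1–45 Hz.
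5. Report both exponents beside it, checking whether χ stays level.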